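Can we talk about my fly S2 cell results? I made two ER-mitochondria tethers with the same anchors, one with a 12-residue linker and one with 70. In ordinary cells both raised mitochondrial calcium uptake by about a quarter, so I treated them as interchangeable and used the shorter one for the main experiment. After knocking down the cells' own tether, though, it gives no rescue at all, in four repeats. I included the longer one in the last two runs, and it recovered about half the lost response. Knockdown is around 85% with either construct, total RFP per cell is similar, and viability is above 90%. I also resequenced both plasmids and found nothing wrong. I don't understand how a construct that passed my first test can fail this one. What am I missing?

Your first test asked whether a tether can enhance existing contacts, whereas rescue asks whether it can replace them. Native contacts can hide differences between constructs, so compare both side by side, with and without knockdown. The short one probably depends on the native tether, for one of these reasons:

1. It may not reach. Twelve residues span about 4 nm at most, against roughly 25 nm for 70 fully stretched. It could reinforce membranes already held close, yet rarely capture them once they separate. A longer linker fixes that.
2. It may localise differently, before or after knockdown. Even with identical anchors, a linker can change how much tether reaches an organelle and where that organelle sits, which total RFP wouldn't reveal. If you see aggregates, lower the expression.
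3. It may make contacts too tight for the bulky IP3 receptor. Native contacts alongside could have housed the receptor until your knockdown removed them. A rigid helical spacer of about 15 nm should leave room.

Start by imaging all four conditions with ER and mitochondrial markers, then compare uptake in cells with similar RFP on mitochondria and similar mitochondrial distribution. If the difference disappears, suspect targeting or position. If it persists, loss of short-tether enrichment at contacts favours poor reach, while restored contacts without uptake favour a gap that's too tight. Measure the gap by EM before attributing the difference to spacing.

I'd switch to the long tether and repeat it at least twice more, since two runs are preliminary. Include a single-anchor control, and measure cytosolic calcium to confirm equal ER release. RNAi-resistant native tether is your benchmark and fallback, as it may do jobs that no artificial bridge can replace.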